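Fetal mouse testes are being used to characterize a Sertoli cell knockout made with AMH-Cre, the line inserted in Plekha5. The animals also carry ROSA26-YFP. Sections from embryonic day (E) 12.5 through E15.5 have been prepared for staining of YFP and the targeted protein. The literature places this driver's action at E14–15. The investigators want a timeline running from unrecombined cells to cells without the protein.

A published deletion date is an upper bound on onset, because it depends on the stages examined and the assay's sensitivity.

**1. What might the youngest sections show?**

Essentially every Sertoli cell may express YFP at E12.5 while still containing the protein. Existing RNA and protein outlast excision, so loss can follow around E13.5. Retained protein does not imply failure, and PCR on sorted fetal YFP-positive cells can confirm target excision.

**2. How should the series change?**

Add E11.5, sexing embryos by PCR because cords have not formed. Without a stage before E12.5, the unrecombined state may never appear. For each embryo, count the fraction of Sertoli cells with YFP and the fraction of YFP-positive cells without protein. Use identity markers independent of the target, and bracket each change between stages.

**3. What if E11.5 is fully labeled too?**

Report "recombination by E11.5," and go earlier if onset matters. That stage is not a proven negative. The early timing rests on limited evidence, and findings elsewhere are mixed, so check both transitions in your own colony.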